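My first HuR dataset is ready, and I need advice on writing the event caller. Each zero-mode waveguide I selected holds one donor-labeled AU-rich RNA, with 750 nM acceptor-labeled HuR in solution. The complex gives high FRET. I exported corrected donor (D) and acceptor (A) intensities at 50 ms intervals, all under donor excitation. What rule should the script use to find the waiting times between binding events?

Have the script calculate A × (D − D0)², setting D0 to the median unbound donor intensity of that particular RNA. Skip donor blinks and bleaching. Pick one threshold for each trace, between its baseline and unmistakable events, and time the stretches below it.

Avoid a cutoff on A/(A + D). HuR that settles on the waveguide surface can brighten the acceptor even under donor excitation, interrupting waits with false binding. It does not dim the donor, so the squared term suppresses it. The rule's accuracy has not been measured, so check for false calls using a nonbinding RNA with 750 nM HuR.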